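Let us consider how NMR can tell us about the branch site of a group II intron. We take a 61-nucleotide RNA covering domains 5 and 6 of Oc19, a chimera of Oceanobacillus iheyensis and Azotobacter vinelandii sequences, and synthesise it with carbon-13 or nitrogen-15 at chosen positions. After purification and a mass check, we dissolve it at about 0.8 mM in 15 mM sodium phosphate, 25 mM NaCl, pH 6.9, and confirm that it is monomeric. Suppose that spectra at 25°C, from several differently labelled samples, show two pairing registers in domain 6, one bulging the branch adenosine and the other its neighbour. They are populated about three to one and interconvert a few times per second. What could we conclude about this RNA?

A labelled nucleus gives separate signals for folds that interconvert slowly on the NMR timescale. Their intensities give us populations, and magnetisation transfer between them gives us rates. Since several labels agree and the sample is monomeric, we are watching one molecule change its pairing.

We might wonder whether the chimeric sequence creates the competition. That would matter for a claim about natural introns, but our question concerns Oc19 itself, which we have measured directly.

We can conclude that its domain 6 switches between two branch-site registers a few times per second under these conditions, without protein or added magnesium. The three-to-one ratio places them only about 2.7 kJ/mol apart.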